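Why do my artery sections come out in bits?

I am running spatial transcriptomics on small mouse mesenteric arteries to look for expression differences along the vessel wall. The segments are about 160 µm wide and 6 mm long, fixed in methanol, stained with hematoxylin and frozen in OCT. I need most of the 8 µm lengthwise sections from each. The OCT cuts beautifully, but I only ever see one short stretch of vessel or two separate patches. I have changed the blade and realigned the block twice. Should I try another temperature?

If the OCT cuts cleanly, temperature is unlikely to be the trouble. Your arteries probably are not lying in the plane of the cut. A short stretch that moves along in successive sections means tilt, and separate patches suggest a bow. Aligning the outside of the block, or adding an OCT cap, leaves the vessel just as it froze.

You have very little room for error. Subtract length × tan(tilt) from the diameter and divide by the section thickness to estimate your full-length sections. You get twenty when level, about seven at 1°, and none at 1.5°.

The fix is to let the blade make a flat surface, then put the artery on it.

1. Freeze some OCT alone on a chuck, and cut until you get whole sections bigger than your segment.
2. Clamp the head angle and draw a line across the chuck and holder. Keep that orientation for the rest of the job.
3. Follow the stain to free an artery from its block, keeping it cold. Be thorough about removing old OCT, or you will be setting it on a wedge.
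4. Place it on the cut surface with no gap anywhere beneath it. This is the step to fuss over. If it arches, let it soften only until it settles.
5. Put a little chilled OCT over it and freeze it straight away. Do not let the base melt.
6. Back the head off, match up your marks and wait for the temperature to stabilize.
7. Creep in at 8 µm and keep everything once tissue shows. Sections can share a capture area, but overlapping OCT may stop them sticking.

You should see both ends within a few cuts. The evidence for this technique is modest and comes from fixed worms, so rehearse on spare arteries. Compare RNA integrity numbers for transferred and directly mounted vessels, with sections from two or three in each extraction, and do not assume it is safe for unfixed ones.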